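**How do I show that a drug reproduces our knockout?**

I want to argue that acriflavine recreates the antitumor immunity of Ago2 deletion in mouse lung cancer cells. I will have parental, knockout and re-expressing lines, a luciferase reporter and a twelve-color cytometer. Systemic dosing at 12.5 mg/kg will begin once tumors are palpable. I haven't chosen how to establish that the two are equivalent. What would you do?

**Best answer**

Start with which cells each intervention touches. An edit made before implantation alters only the graft, while an injected compound also meets the host. With more places to act, it has more ways to produce the same outcome, and controls built into the graft can't tell you what happened elsewhere.

For you, elsewhere includes leukocytes and their precursors, which acriflavine might harm as a topoisomerase inhibitor. Matching growth curves could lead you to report immune stimulation while infiltration was falling.

Both interventions can halve growth, with reassuring reporter, knockout, rescue and weight results. Yet deletion can triple leukocytes and require T or B cells, while the drug halves leukocytes and needs neither. Whether that reflects toxicity or inhibition of host Ago2 is unsettled. Findings also differ between labs, so test both properties yourself.

Use your cytometer to count CD45+ cells and their subsets per milligram around day five, before tumor sizes diverge much, and again later. Obtain Rag2-deficient mice, and run drug versus vehicle and knockout versus parental in them alongside immunocompetent hosts. Test the intervention-by-host interaction on log volumes to see whether each benefit depends on adaptive immunity. Claim equivalence only if both interventions raise infiltration and both lose their benefit in deficient hosts. Otherwise, rest the immune argument on your genetic lines.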